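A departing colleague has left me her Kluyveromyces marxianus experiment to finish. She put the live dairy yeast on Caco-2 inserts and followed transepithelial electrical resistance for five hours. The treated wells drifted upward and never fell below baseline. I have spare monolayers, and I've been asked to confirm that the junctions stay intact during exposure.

I can't confirm that from these readings. Living yeast tend to inflate resistance for around six hours, maybe by piling up on the surface, and that could conceal opening junctions. For now I'll write "undetermined."

On the spare inserts, I'll put Lucifer Yellow on top, with and without yeast, and track fluorescence underneath hourly from the outset through at least hour seven. A reproducibly larger gain with yeast means leakage, which implicates junctions if the cells survive. I'll save the electrodes for baseline checks and cell-free treatments.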